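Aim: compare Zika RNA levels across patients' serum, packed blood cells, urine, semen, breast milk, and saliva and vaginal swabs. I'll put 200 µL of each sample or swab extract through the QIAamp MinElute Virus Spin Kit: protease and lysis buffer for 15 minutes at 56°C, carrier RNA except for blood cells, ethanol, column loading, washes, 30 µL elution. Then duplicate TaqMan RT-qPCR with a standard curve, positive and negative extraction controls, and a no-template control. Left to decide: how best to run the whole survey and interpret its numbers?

Let's imagine we finish with perfect controls and wrongly conclude that blood cells carry little Zika RNA. What did we miss? Our standards and extraction controls never encountered the patient's material, and this kit is designed for cell-free fluids.

In 200 µL of packed cells we have roughly 60 mg of haemoglobin, plus leukocyte DNA. That can overwhelm digestion, clog the membrane and carry haem into a concentrated eluate. Semen brings viscosity and abundant DNA, while milk brings fat. Tenfold losses, about 3.3 cycles, are plausible and could reorder our ranking. Omitting carrier from the cells matters less, since their own nucleic acid substitutes.

So we shouldn't run everything unchanged. We first spike negative samples of each type with known Zika material and compare neat and tenfold-diluted eluates. A shift well below 3.3 cycles reveals inhibition, while low recovery after dilution indicates extraction loss. We move packed cells to a blood-compatible RNA method, and reduce input or change methods for semen and milk as needed. Then we add an unrelated RNA control to every specimen's lysis buffer.

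We report copies per mL of original fluid or packed cells, and per swab separately, with recovery and detection limits for each type. Negatives with failed spikes are uninterpretable, and positives measure RNA rather than infectivity.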